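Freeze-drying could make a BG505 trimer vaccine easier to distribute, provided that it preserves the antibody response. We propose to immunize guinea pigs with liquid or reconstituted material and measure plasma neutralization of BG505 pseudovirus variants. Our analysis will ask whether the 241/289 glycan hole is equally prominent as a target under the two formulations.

Above all, we will interpret P291S alongside separate 241 and 465 knock-ins and mutants at 339, 363, 392, 357–360 and 396. Alone, it confuses hole antibodies with those guinea pig C3/V4 antibodies that it also disables.

Other single readings are ambiguous too. The 357–360 and 396 changes also affect C3/465 responses, the 465 knock-in affects several sites, and the 241 knock-in blocks some fusion-peptide antibodies. For the formulation comparison, we will count P291S-sensitive animals as hole responders only when the 241 knock-in reduces activity, C3/V4 changes largely spare it, and imaging agrees.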